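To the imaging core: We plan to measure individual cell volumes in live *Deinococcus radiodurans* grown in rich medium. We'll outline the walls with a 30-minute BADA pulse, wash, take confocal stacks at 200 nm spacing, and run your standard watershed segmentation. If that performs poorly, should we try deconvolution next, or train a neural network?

Both options assume that every boundary you need carries label. A probe that has to be built into a structure outlines only the parts that incorporate it, and processing can't reliably recover an edge that gives no signal.

Your critical boundary is the septum between sisters. With two wall layers under active construction, it sounds like an easy target, yet after this pulse in *D. radiodurans* it is essentially dark while the outer wall is green. The reason is unknown. Your software is liable to merge sisters, giving too few cells, some with about twice their true volume.

The next thing to try is a membrane counterstain, and we'd include it from the first session. Give exponential cells about 30 µM BADA at 30 °C for 15 minutes, add 15 µM Nile Red for another 15, then wash and image promptly. Nile Red diffuses through membranes and shows all the septa. Open the channels separately, since the weaker red can be lost in an overlay, and expect green outlines crossed by red-only partitions. Then run the standard watershed using the Nile Red boundaries.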